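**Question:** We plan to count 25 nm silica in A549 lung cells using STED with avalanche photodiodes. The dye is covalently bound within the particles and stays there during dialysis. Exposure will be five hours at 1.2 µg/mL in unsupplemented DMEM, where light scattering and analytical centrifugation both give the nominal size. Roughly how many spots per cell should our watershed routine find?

**Best answer:** Dye leakage is the usual worry, but your bound label and dialysis check cover that. I would ask instead whether things that start out separate will still be separable where you count them.

Any procedure that finds individuals by the gaps between them reports too few when those gaps close. Neuroscientists meet this when they group neurons' responses to count the variables encoded: related variables probably merge into one group, and the tally comes out short. Nothing physically sticks there, but the counting problem carries over.

Your individuals are particles, and your gaps are dips in brightness. If particles pack together, heavily loaded cells could appear to hold very few.

With this medium, you may get no meaningful number. Silica without serum can form micrometre-sized agglomerates on membranes despite passing both of your suspension tests. The photodiodes saturate, reducing excitation loses the single particles, and the watershed finds nowhere to cut.

Make the same dose freshly in DMEM with 10% fetal bovine serum, which prevents the large agglomerates, probably by coating the particles with protein. Judge dispersion on a coverslip of exposed cells, because serum masks particles this small in light scattering. You can then expect an average of roughly 100–350 discrete spots per cell. Report them as objects, since each may hold several particles.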